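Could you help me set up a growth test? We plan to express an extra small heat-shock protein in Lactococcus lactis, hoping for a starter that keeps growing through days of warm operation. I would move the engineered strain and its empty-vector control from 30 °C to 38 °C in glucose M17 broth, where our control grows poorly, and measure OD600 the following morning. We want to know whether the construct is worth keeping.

Allow a week, because one overnight culture could miss a benefit. In CEN.PK-derived Saccharomyces cerevisiae in YPD at 40 °C, swapping in Kluyveromyces marxianus ERG1 detectably raises 24-hour density only from the third daily passage. A similar delay is unproven in Lactococcus, but serial passaging is the place to start.

Inoculate five independent cultures per strain at OD600 0.1 and hold them at 38 °C. Every 24 hours, record OD600 and restart at 0.1 in fresh broth. Compare strains at each passage with a two-sided Welch's t-test. After about seven passages, check that daily densities have levelled off, and judge the construct on those settled values.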